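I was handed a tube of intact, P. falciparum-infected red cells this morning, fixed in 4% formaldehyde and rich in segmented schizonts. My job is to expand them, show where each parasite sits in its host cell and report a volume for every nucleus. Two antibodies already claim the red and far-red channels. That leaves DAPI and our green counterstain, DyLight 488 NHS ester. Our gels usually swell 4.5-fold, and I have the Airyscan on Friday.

Most people would dilute the ester in plain PBS, reasoning that albumin's amines would compete for it, and then threshold DAPI. That would give me bright rhoptries and centriolar plaques, but poor outlines and probably some fused nuclei. With 3% bovine serum albumin (BSA) present, the same dye delineates the red cell, the parasite plasma membrane and each nuclear envelope. Those are the edges I need, so this is my plan.

1. I will anchor, embed, denature and expand, then measure the expansion factor.
2. I will move the gels back into PBS, block with 3% BSA for 30 minutes, add primaries and wash.
3. I will prepare 10 µg/mL ester in 3% BSA/PBS, along with secondaries and DAPI. This step matters most, as the earlier block cannot substitute for BSA in the dye mixture.
4. The gels will shake gently in darkness for 2.5 hours at room temperature.
5. They will get three washes of 10 minutes in PBS with Tween-20, then go into water to re-expand.
6. I will acquire slices 0.2–0.3 µm apart and log the diluent with each stack.
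7. I will subtract the ester channel from DAPI to sharpen the gaps between nuclei, generate surfaces with an automatic threshold and look through them for mergers and splits.
8. I will divide volumes by the expansion factor cubed, about 91 at 4.5-fold, and describe them as DNA-based.

The evidence is narrow and nobody has established the mechanism, so I won't call this a lipid stain. Before using the whole batch, I will cut up one gel and try both diluents. In single BSA slices I want to see a host outline, parasite borders and a ring around each nucleus, regardless of overall brightness. I must also make sure that subtraction leaves nuclear interiors intact. Automatically segmenting whole cells would need its own validation.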